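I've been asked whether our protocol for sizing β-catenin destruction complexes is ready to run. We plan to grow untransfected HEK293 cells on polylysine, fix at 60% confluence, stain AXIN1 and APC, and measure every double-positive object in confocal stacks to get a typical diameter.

We're treating untransfected cells as unaltered cells. But whatever immortalized a line may still be inside it, rearranging native proteins, and good antibodies will faithfully report the rearrangement.

HEK293 makes adenoviral E1B-55k, which can gather endogenous AXIN1, APC, DVL2 and tankyrase into typically one perinuclear aggregate, 1–4 µm across. We'd call that a giant complex, overestimate the diameter and miss dispersed complexes. Labs differ in how much of this they see, so I need to check our stock, and position alone won't tell me.

The protocol needs additions. I'll co-stain E1B-55k, segment it in three dimensions and fill the holes, since it forms a shell. Overlapping objects get their own tally and come out before I threshold dimmer foci. I'll score at least 100 cells per condition, repeat with two E1B-55k siRNAs and a control, blot for depletion at 72 hours, and confirm any size estimate in a line lacking E1B-55k.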